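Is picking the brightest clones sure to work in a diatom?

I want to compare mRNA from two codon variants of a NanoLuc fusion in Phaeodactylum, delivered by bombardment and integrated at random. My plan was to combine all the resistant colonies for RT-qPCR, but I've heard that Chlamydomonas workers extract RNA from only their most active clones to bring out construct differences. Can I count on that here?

No, it isn't guaranteed, since the evidence comes from one Chlamydomonas strain and one reporter fusion. In that alga, unscreened pools with few expressers can give flat RT-qPCR results despite large differences in activity, and pooling the most active clones reveals the mRNA differences. Your constructs also integrate randomly, which is good reason to check.

The share of clones that express differs greatly among labs and constructs, so begin by assaying 96 random clones of each variant beside untransformed cells. If most express for both, try your original plan. If none do, screen more and reconsider the fusion. If either variant has only a minority, or your pools differ in activity but not mRNA, enriching both is the first thing to try:

1. Pick the same number of random colonies for each, about 160 to start. Grow them in 200 µL of your usual diatom medium until they are dense enough to read.
2. Mix 50 µL of culture with 50 µL of Nano-Glo reagent. Read luminescence, subtract the untransformed signal, and divide by chlorophyll fluorescence (excitation 440 nm, emission 680 nm).
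3. Grow up the five highest per variant and assay them again, as clones can stop expressing. If positives are scarce, enlarge both screens equally.
4. Combine equal cell numbers of the five, and make DNase-treated RNA from about 3 × 10^7 cells.
5. Run RT-qPCR with a reference gene validated for your diatom. Accept only transgene signal well clear of the untransformed and no-reverse-transcriptase controls.
6. Take transgene Cq minus reference Cq as ΔCq. Subtract the baseline variant's ΔCq to obtain ΔΔCq, and calculate 2^(−ΔΔCq).

With codon variants, it is tempting to read equal mRNA and unequal light as a translational effect. Enrich before you draw that conclusion, then report the ratio between top expressers and the two expressing fractions as separate results.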